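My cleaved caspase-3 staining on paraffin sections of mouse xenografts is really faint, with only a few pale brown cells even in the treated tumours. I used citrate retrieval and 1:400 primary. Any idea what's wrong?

My best bet is insufficient retrieval or detection sensitivity, since even rare apoptotic cells should be dark brown. I'd work through these in order:

- Strengthen retrieval by comparing your citrate with Tris-EDTA at pH 9 for 20 minutes at 95 to 100 °C, followed by 20 minutes of cooling. Use charged slides so sections stay on.
- Try the primary at 1:100 and 1:200 overnight at 4 °C.
- Use a polymer HRP system with fresh DAB for 5 to 10 minutes, keep azide out of the HRP step, and go lightly on haematoxylin.
- Cut fresh sections if yours have been stored for months. Staining confined to the rim suggests poor fixation, so next time fix 3 to 5 mm slices for about 24 hours.

The quickest test is to run mouse thymus, if your antibody recognises mouse, or human tonsil alongside, with a no-primary control. If the positive control stays pale under every condition, replace the antibody.

If it stains strongly, suspect tumour fixation or simply little apoptosis. A few percent positive cells can be a real response, and the peak often falls within a day or two of dosing, so a late harvest can miss it. Look for apoptotic bodies on H&E and cross-check with cleaved PARP or TUNEL, scoring away from necrosis.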